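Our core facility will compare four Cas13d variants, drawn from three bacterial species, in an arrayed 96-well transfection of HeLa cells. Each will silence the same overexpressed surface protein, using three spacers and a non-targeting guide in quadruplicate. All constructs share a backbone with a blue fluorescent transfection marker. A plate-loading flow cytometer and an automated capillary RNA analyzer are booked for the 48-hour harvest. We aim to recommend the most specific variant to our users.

**Ranking.** The cytometer will supply the deciding measurement. We will record mean blue fluorescence across live single cells at fixed settings, without gating on blue, since that would discard cells that lost the marker. For each variant and spacer, retention = (targeting signal − untransfected background) / (that variant's non-targeting signal − background). Among variants with similar surface protein knockdown, retention nearest one ranks first. A two-way ANOVA will test the variant-by-guide interaction.

**Exclusions.** No variant will be dropped for ribosomal fragments, even as a preliminary filter. Orthologs appear to differ in their preference for rRNA, so that filter could discard the cleanest candidate and pass one that disturbs hundreds of genes.

**Expression.** We will compare a common tag by western blot in non-targeting wells. Any poorer performer that is at least as abundant as the leader will be retested with less plasmid plus filler DNA.

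**Confirmation.** Marker retention has been validated for very few enzymes. We will therefore sequence both finalists in triplicate against their own controls, and restrict our recommendation to transfection.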